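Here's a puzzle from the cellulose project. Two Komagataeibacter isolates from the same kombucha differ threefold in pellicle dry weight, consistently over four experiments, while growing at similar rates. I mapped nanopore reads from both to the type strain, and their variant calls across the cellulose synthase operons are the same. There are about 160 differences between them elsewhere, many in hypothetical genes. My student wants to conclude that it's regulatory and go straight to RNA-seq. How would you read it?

I'd hold off on RNA-seq, because matching variant calls don't yet show that the operons are the same. Small-variant callers miss large insertions, and mapping to the type strain hides anything that strain lacks. I'd consider these explanations, in order:

1. An insertion sequence or other structural change has disrupted a cellulose gene or promoter, a well-known cause of reduced yield in Komagataeibacter. Assemble each isolate with Flye and compare every bcs operon, the neighbouring cmcAx, ccpAx and bglAx genes, and the plasmids. Running Sniffles and looking for clipped reads in IGV gives you a first answer this afternoon.

2. The weaker isolate contains a subpopulation of cellulose-negative cells, which a consensus would hide. Plate both on HS agar with Congo red or calcofluor and look for mixed colony types. If you find them, repurify and retest, avoiding shaken precultures because they favour non-producers.

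3. One of the 160 differences affects c-di-GMP signalling. Annotate the assemblies with Bakta and look first for stops and frameshifts in GGDEF and EAL domain proteins, checking any homopolymer indels against the reads. Because c-di-GMP activates the synthase directly, this could change yield with no change in bcs transcripts.

4. The isolates divide their carbon differently, particularly between cellulose and gluconic acid. Measure pH, residual glucose and gluconate in spent medium, and see whether buffering narrows the gap.

The assemblies need no new data, and the plates and medium checks take about a week. If a candidate emerges, confirm it by PCR and Sanger sequencing, then test whether the intact gene restores yield in the weaker isolate.

If nothing turns up, your student's RNA-seq becomes a sensible next step. Use at least three biological replicates from static cultures, sampled early, before differences in pellicle thickness and oxygen supply create expression changes of their own.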